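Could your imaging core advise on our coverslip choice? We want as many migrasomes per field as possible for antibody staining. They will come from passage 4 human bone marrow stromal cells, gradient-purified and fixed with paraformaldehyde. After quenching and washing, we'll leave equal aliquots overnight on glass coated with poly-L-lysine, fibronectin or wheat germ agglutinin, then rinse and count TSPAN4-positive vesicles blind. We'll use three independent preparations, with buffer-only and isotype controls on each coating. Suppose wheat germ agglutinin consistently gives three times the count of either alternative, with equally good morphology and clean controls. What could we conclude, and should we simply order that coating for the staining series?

The vesicles are purified and fixed before they meet the glass, so the coating cannot be changing how many migrasomes the cells produce. With equal aliquots, a difference in counts should reflect how many attach and survive the rinse, which is the property the staining series needs. A threefold advantage is also chemically plausible. Wheat germ agglutinin binds N-acetylglucosamine and sialic acid on surface glycans, which largely survive paraformaldehyde, whereas attachment to fibronectin depends on integrins that fixation may disable.

My main question is whether the lectin could inflate the count without holding more vesicles. Antibodies are glycosylated, so it might bind them and create bright specks. However, that should also appear in the buffer-only or isotype controls on the same coating, and those are clean. Fragmentation could turn one vesicle into several objects, but the equally good morphology argues against it. Blind counting and agreement across three independent preparations make observer bias or one lucky batch unlikely.

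TSPAN4 is not exclusive to migrasomes, so some counted objects could be other extracellular vesicles. Still, the material is gradient-purified and the captured objects look as good as those on the other surfaces, which gives me little reason to attribute the gain to contaminants. There is also a risk that the lectin favours vesicles rich in particular glycans. That would matter for estimating the proportions of migrasome subtypes, but the aim here is plentiful material for staining, and either alternative could have its own preferences.

I would conclude that, under these conditions, wheat germ agglutinin leaves about three times as many well-preserved, TSPAN4-positive vesicles available for imaging. The result would not establish the absolute recovery, the binding mechanism or how unfixed migrasomes would behave, but the purchase depends on none of those. The comparison already uses the intended material and an antibody readout, so another pilot would be unlikely to change the choice.

If the results come out as described, order the wheat germ agglutinin coating and start the staining series.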